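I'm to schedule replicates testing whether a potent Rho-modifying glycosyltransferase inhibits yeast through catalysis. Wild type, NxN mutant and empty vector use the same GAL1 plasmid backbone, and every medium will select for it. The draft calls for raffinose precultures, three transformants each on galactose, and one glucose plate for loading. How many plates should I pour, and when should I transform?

Plasmid loss is the obvious worry, but continuous selection covers that. What bothers me is that the schedule counts on two things being fully off, with neither measured. Turning something down leaves a remainder, which a sensitive response can reveal. Software meant to cancel vowel variation in a speaker's headphones can leave plenty behind, probably from tracking errors, so unchanged speech needn't mean that hearing is irrelevant.

My remainders would be expression on glucose and catalysis by the mutant. These probably explain why wild type can inhibit growth uninduced, and why the mutant can inhibit it induced. I could replicate two blank galactose rows beautifully and wrongly decide that catalysis doesn't matter.

So glucose may hold the real comparison, and needs full replication. I'll pour three plates of each sugar, each carrying all three constructs. I'll transform just beforehand and preculture in glucose, since raffinose relieves repression and may select suppressors. Loading will rest on matching cultures to an OD600 of 1.0. On days three to five, I'll score wild type against mutant on glucose first.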